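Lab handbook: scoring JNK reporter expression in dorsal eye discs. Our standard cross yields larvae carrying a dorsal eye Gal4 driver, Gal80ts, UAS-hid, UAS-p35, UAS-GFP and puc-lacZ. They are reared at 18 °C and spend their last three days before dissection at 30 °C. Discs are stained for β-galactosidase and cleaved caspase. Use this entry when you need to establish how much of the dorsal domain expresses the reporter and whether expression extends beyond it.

Use the full induction and dissect directly from the warm incubator.

Timing needs more care in crosses where Hid actually kills. There, the reporter rises hours after caspase activation and is then lost from cells in advanced apoptosis, so prolonged induction can make the response seem confined to survivors. A pulse of about 6 h with about 6 h of recovery is the starting remedy. This cross includes UAS-p35, which keeps the Hid-expressing cells alive. They retain their reporter, and three days easily covers the delay in making it.

1. Confirm the genotype from the cross's markers, because the interpretation depends on larvae having inherited all the transgenes.
2. Shift control larvae lacking hid, but still carrying p35, alongside the experimental animals. They show baseline reporter expression at the same temperature.
3. Dissect and fix both groups when the three days end. A recovery period is unnecessary because β-galactosidase has already accumulated.
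4. Stain the groups in parallel and collect stacks at identical settings, so that differences in brightness reflect the tissue.
5. Draw the dorsal domain from GFP. This marks driver activity, which caspase staining does not reliably outline.
6. Record caspase as a separate measurement. Undead cells can stain strongly while remaining alive, so staining here does not mean that they are disintegrating and losing reporter.
7. Set a reporter threshold from the matching region of control discs, and divide the positive area within GFP by the total GFP area. Using a fraction allows for the overgrowth that undead tissue often shows.
8. Measure positive area outside GFP separately, because those cells are not currently marked as expressing the driver. Summarize both measurements by animal, since cells in one disc are not independent replicates.

Report the resulting pattern as the distribution of JNK reporter expression in and around undead tissue.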